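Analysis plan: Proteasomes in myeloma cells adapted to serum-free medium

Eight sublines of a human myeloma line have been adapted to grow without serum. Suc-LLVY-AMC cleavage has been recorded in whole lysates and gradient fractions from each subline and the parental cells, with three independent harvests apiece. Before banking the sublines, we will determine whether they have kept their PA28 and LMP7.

**Primary outcome.** Every harvest will be immunoblotted for PA28α, PA28β and LMP7. Each band will be corrected for loading and divided by the parental value. These ratios will determine retention.

**Rationale.** Ranking by cleavage could misclassify sublines. In mouse macrophages, gradient activity can be largely indifferent to PA28 loss, although the evidence is limited. Whether LMP7 loss reduces, spares or increases cleavage is disputed, and the cause is unresolved. In myeloma cells, PA28α depletion can lower lysate activity, but LMP7 and doubly 19S-capped particles can decline too, so a drop does not identify the missing component.

**Calibration.** Mixed findings from other laboratories may not transfer to these cells. We will first assay parental, PA28-knockout and LMP7-knockout cells in replicate, treating lysates and gradients separately. Relative gradient activity will equal the summed sample peak divided by the summed parental peak. Cutoffs will be adopted only where control differences exceed replicate spread.

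**Follow-up.** Sublines with reduced bands or activity will receive core α-subunit blots to test for a general shortage of proteasomes.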